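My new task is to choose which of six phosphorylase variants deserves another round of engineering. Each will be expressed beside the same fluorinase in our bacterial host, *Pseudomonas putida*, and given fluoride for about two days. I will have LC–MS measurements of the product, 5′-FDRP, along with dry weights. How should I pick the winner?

I should rank the variants on supernatant and pellet together, expecting the supernatant to dominate. In these cultures, the charged product lies mostly in the medium, and nearly blank cell extracts could make me reject my best enzyme.

At matched times, I will spin samples, assay medium, wash, and pellet extract, and divide their summed amounts by dry weight. I will also spike spare pellets with standard. If the spike comes back poorly, I will correct the pellet values before ranking. If it comes back well, I will advance the variant with the highest total per milligram.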